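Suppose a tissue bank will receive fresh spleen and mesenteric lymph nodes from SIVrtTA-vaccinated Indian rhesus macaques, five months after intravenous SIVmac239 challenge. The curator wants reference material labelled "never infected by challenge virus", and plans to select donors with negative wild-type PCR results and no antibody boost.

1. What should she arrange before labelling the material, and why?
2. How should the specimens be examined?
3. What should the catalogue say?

Answer 1. She should arrange to test nodes and spleen for traces of Nef against the same tissues from vaccinated animals that were never challenged, matched for vaccine and time since vaccination. Her selection tests miss something: even among donors that pass them, node CD8+ T cells respond to Nef, which the vaccine lacks. The likeliest explanation is that challenge virus entered cells and made Nef before being suppressed or eliminated. Background and cross-reactivity remain possible, which is why the unchallenged tissues matter so much. Blood taken before challenge is no substitute.

Answer 2. She should code the specimens so that both assays are run blind, and include naive and wild-type-infected controls.

For the first assay, she isolates viable mesenteric node cells and stimulates them for 14 hours with peptides from the part of Nef unique to the challenge virus. These are 15-mers overlapping by 11 residues, used at 5 µg/ml. Parallel cells receive medium alone. She stains for IFN-γ, TNF-α, IL-2 and IL-17, subtracts the medium-only value for each cytokine combination, and counts CD8+ responses above 0.01%.

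For the second, she stains spleen with an antibody specific for wild-type Nef, such as KK77. Protected SIVrtTA vaccinees can stain more diffusely than unvaccinated infected animals, though that observation is anecdotal and has no numbers behind it.

Answer 3. The wording depends on the unchallenged vaccinees. If they react much as the donors do, that assay gives no grounds for reclassification. If signals occur only after challenge, the entries for positive donors should read "probable controlled or cleared infection". For stain-positive donors, a category between complete and partial protection is the first thing to try. Whether a T cell response alone warrants it is unsettled, so those donors keep their protection class, with the response noted. In that event, she should leave "never infected" off both kinds of entry.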